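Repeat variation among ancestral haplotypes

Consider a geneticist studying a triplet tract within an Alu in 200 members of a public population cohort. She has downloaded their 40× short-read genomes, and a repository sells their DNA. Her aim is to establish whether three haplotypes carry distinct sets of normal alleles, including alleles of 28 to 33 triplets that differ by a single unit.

Genome sequencing scatters reads across a locus, and only a few capture a longer tract with both flanks. At an Alu-embedded repeat, standard callers can consequently miscount most carriers of longer normal alleles, although rates across loci are not established.

The geneticist should assign SNP haplotypes from the downloads, order DNA for everyone compared, and size both alleles by deep long-read amplicon sequencing. Nanopore counts can remain biased at any depth. She therefore needs a single basecalling model and independent sizing of a subset before reporting exact lengths.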